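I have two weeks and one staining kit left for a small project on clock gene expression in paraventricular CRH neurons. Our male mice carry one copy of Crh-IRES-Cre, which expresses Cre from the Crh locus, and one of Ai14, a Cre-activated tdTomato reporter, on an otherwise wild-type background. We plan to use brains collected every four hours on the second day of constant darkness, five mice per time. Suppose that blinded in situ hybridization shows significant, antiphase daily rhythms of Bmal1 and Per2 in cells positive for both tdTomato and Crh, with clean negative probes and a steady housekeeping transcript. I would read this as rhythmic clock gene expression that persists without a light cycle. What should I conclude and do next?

What I will write down is the Bmal1 and Per2 signal per identified cell, summarized for each mouse. For that to reflect expression, I have to pick comparable cells at every time, preserve their RNA equally and count it fairly. Could any of those steps oscillate while the clock transcripts stay flat?

Cell selection is the first possibility. The tdTomato records past Cre activity, so it could mark neurons that no longer make Crh, but I also require Crh transcript. That transcript can itself vary over the day, so some weakly expressing cells might drop out at its trough. However, to manufacture my result, those cells would need stably high levels of one clock transcript and low levels of the other. That is a strained alternative to the opposition I know is typical of these genes.

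Differences in fixation or hybridization should push both signals in the same direction and probably move the housekeeping transcript too. Instead I have opposite phases and a steady reference. Clean negative probes argue against background, and blinding deals with my expectations.

Could the mice themselves mislead me? An insertion at Crh might alter peptide output and therefore glucocorticoid feedback. But the IRES design is meant to preserve the coding sequence, one allele is untouched, and neither insertion disrupts a clock gene. I have no specific reason to think it would create a rhythm.

Finally, each time point comes from different animals, so their phases must remain aligned. By the second day of darkness, ordinary mice should have drifted very little, and scatter would tend to flatten the curve. That day is also beyond the immediate response to the last light exposure. The suprachiasmatic nucleus or hormones could be driving these neurons, but my claim does not require them to oscillate autonomously.

I am confident in the reading, given that result. Bmal1 and Per2 are rhythmically expressed in paraventricular CRH neurons of these male mice without a light cycle. I will use the kit on the planned series and write it up.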